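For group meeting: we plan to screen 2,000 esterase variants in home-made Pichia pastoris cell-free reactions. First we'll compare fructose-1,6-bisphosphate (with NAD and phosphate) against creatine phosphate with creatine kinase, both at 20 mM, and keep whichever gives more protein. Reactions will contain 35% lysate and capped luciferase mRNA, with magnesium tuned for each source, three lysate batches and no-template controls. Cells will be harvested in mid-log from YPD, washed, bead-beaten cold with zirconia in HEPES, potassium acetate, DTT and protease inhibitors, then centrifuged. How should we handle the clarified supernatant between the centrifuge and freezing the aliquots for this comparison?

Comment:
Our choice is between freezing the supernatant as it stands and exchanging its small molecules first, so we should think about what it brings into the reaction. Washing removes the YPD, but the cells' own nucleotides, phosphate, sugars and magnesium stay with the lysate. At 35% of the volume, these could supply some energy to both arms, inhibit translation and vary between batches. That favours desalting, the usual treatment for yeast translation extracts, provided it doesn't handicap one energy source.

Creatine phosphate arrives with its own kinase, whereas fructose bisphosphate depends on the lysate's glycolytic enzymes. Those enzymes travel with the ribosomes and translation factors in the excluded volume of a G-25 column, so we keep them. We lose the whole pool of free cofactors and intermediates, though, and return only the few we have thought of. Can we be sure those are enough for a pathway of so many steps? We can't, so a poor result in desalted lysate might reflect our preparation as much as the fuel.

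Which way the comparison falls couldn't be worked out beforehand, and had to be measured experimentally in Pichia lysate. Fructose bisphosphate tends to lose after gel filtration, even with NAD and phosphate supplied, yet in untreated lysate it can give roughly double the yield of creatine phosphate. Crude batches can also be quite reproducible, and adding NAD to them can reduce yield. The evidence is thin and the missing components are unidentified, but desalting everything risks rejecting our better option.

We'll therefore take the clear layer and snap-freeze most of it directly for −80 °C, passing just a portion of each batch through G-25. Both fuels will be tested in both preparations, with crude fructose bisphosphate reactions run with and without NAD. If that simpler system matches or beats the best creatine phosphate result across our three batches, we'll use it for the screen.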